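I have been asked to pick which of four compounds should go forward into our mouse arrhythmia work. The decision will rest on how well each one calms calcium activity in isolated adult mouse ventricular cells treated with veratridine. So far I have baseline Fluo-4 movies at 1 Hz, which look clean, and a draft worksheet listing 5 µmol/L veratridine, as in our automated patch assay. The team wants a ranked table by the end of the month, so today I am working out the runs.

The 5 µmol/L comes from clamped cells, whereas mine will be intact and beating. Nothing will hold their voltage or dialyze their sodium, so a little persistent current can probably build into a large calcium load. I should expect unpaced transients within minutes at about 20 nmol/L. The worksheet asks for 250 times that. If I drive the cells into irreversible overload, all four compounds will look useless and my ranking will mean nothing.

My first job is therefore the dose. I will load with 1 µmol/L Fluo-4 AM for 30 to 60 minutes, pace at 1 Hz about 10% above threshold, and image under dim light at 20 Hz or faster. Only steady cells without spontaneous events qualify. I will try 20 nmol/L, come down if they drift toward hypercontracture, and creep up if they remain regular. I need extra events that last through a whole run in surviving cells. Support for that starting figure is limited, so I cannot skip this pilot.

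Each cell will then get baseline, veratridine, veratridine plus one compound, and veratridine alone again. I will superfuse each treatment for over two minutes, record the final 50 seconds without gaps, and count peaks that match no logged stimulus. Averaging transients could erase them.

My score is 1 − (mean count with compound plus veratridine)/(mean count with veratridine alone), using the same cells for both means. Partial suppression is plausible. I will trust a score only if events come back on removing the compound, since a fading cell could otherwise win the ranking.

I also need 10 µmol/L ranolazine, which should lower the count, and each compound alone to see whether it harms normal transients. Before I describe the winner as a selective late current blocker, we will need separate measurements of late current, peak current, and sodium/calcium exchange.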